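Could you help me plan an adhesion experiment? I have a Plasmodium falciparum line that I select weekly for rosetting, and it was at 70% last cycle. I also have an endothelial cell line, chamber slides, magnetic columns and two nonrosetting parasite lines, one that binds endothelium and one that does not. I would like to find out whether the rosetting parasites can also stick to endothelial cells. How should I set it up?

Most people would add trophozoites for an hour and rinse, but that can give a false negative, probably because rosettes cover the infected cell's surface. Your columns will not help, since purified infected cells aggregate with each other. Rosettes broken by pipetting reform immediately, and heparin can block adhesion itself.

Instead, let the parasites land as rings, before they display the adhesin PfEMP1, and wash by gravity alone.

1. Seed fibronectin-coated eight-well slides at least 48 hours ahead, aiming for over 70% confluence.
2. Confirm at least 60% rosetting in the cycle before the assay, since rings do not rosette.
3. Suspend unpurified, synchronized rings at 5% parasitemia and 1% hematocrit in endothelial medium without heparin. Add 500 µL per well.
4. Leave overnight at 37°C in 5% CO₂. Use pilot smears to confirm normal growth and stop at pigmented trophozoites.
5. Take off the chambers and rest the slide face down on small supports in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. The adhesion is so weak that even dipping in a staining jar can remove bound cells.
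6. Fix for an hour in 2% glutaraldehyde and stain with Giemsa. Most uninfected rosette partners will be lost.
7. Count at least ten preselected fields and divide total bound infected cells by total area in mm². Binding is patchy, so add fields if the estimate is unstable.

Run both control lines from rings and from trophozoites with the same wash. Immunostain bound cells for the rosetting variant, since a nonrosetting minority could be responsible. If you later map domains, also test antibody reversal within an hour, because overnight inhibition separates domains poorly.

The evidence rests mainly on one line and other labs have had mixed results, so compare both starting stages with your rosetting line too. Binding may be lower on primary cells and sparse under flow, so a positive result will not prove sequestration in patients.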